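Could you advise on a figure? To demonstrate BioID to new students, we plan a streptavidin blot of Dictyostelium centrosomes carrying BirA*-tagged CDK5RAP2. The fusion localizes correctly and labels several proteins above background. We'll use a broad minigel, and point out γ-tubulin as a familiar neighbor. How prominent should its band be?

The usual fear is an inactive ligase, but your other labeled proteins dispose of that. Notice instead that your display needs the neighbor to do something besides be there. Measurements like that shortchange whatever can't manage the second task. Certain fungal mutants fuse normally, yet score badly in colony-based fusion assays, probably because the fused cells don't grow.

Here the second task is receiving biotin, and your students could mistake failure at it for remoteness.

Expect little or no band. Dictyostelium γ-tubulin is known to label so poorly that proximity doesn't rescue it, even when it is the bait. Show that it's present with an antibody strip from the same blot, and add centrosomes with the ligase on γ-tubulin. They should give strong CDK5RAP2 and CP148 bands and a weak fusion band, which you can present as the mark of a real neighbor that is probably a poor substrate.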